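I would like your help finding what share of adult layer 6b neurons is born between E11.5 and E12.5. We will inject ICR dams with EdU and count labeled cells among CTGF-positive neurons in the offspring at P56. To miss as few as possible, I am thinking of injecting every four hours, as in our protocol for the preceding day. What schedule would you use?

Use four intraperitoneal injections of 15 mg/kg each, six hours apart, with plug-day noon as E0.5. This gives you adults to count. Your four-hour protocol lets over half of ICR pups mature at E10.5–E11.5, but frequent injections on your target day, probably at that same interval, leave almost all stillborn or abandoned. Survival must therefore come before coverage. Four pulses may miss some cells born in the window, so divide double-positive neurons by all CTGF-positive neurons and report that as the share labeled by this schedule.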